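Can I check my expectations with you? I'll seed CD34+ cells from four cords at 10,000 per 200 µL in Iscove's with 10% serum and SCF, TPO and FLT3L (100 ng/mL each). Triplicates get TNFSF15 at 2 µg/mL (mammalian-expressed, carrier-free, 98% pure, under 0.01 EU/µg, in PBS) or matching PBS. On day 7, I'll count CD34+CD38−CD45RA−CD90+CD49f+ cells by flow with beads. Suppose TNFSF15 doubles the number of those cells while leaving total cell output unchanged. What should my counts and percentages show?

Let's follow a CD34+ cell into the well. It meets serum and plentiful SCF, TPO and FLT3L, starts cycling over a day or two, and divides through the week. Its handling is the same in both arms, apart from what arrives with TNFSF15.

Could it be responding to a contaminant? At 2 µg/mL, we add under 0.02 EU/mL of endotoxin, roughly 2 pg/mL, which is comparable to what serum may bring and very unlikely to double this population. The 2% impurity allows up to 40 ng/mL of other protein, but that is probably product fragments and assorted host proteins. We would need an appreciable share to be a potent factor that favours primitive cells on top of three strong cytokines, which is unlikely. There is no carrier, and we have matched the PBS.

On day 7, our cell is washed, stained and counted. Any handling losses should be similar in both arms, while the beads correct for the volume sampled.

So we should see twice the bead-derived count of CD34+CD38−CD45RA−CD90+CD49f+ cells, unchanged total counts, and twice their percentage of live cells. For illustration, 1,000 in 200,000 becomes 2,000 in 200,000, or 0.5% becomes 1%, comparing within each cord. Their percentage of CD34+ cells doubles too if that parent population stays the same size.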